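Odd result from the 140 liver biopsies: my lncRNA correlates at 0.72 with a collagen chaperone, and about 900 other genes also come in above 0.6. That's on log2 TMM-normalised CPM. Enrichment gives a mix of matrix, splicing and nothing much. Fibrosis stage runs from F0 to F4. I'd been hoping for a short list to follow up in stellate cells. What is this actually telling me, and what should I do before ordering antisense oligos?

Most likely your lncRNA is tracking fibrosis. As scar accumulates, biopsies contain more stellate cells and fewer hepatocytes, so hundreds of genes rise together without regulating one another. The splicing terms hint at a second contribution from RNA quality or nuclear RNA content, which often affects lncRNAs. TMM corrects neither. Library size may contribute too: many genes' counts aren't proportional to it, so one scaling factor per sample can leave shared trends that look like co-expression.

I'd work through it in this order.

1. Run PCA and compare the first five components, and the lncRNA itself, with stage, batch, RIN and intronic read fraction. Association with stage points to disease and composition, while association with the others points to sample handling. Check that the lncRNA has decent counts too. Even if the PCA looks clean, correlate each normalised gene with log library size from the filtered raw counts. Without dependence, about 95% should fall within ±0.17. See where your pair and the 900 sit.

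2. Regress stage (as a factor), batch, RNA quality, age and sex out of both the lncRNA and the other genes, then correlate the residuals. Include log library size if genes track it. Repeat with a stellate score from markers such as DCN, LUM and PDGFRB. This can remove real activation biology, so keep both rankings.

3. Take the top 20 to 30 genes that hold up, and check them in an independent liver cohort, ideally on another platform. If the chaperone stays around 0.4, that is encouraging. If it falls to nearly zero, the biopsies offer no evidence of a specific link.

4. Look up the lncRNA in human liver single-cell or single-nucleus data, since it could come from cholangiocytes or immune cells that also expand with fibrosis. Inspect the locus for overlapping genes or read-through.

5. Measure it by qPCR in your stellate cells, with and without TGF-beta 1 at 2 to 5 ng/ml for 24 to 48 hours, including a no-RT control.

If it is convincingly expressed there, order three to five gapmers and a non-targeting control, starting at 10 to 50 nM by transfection. Trust effects shared by two that give roughly 70% knockdown. Even if no short list survives adjustment, a stellate-expressed, activation-responsive lncRNA is worth testing, and RNA-seq after knockdown will give you better candidates than the biopsies can.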